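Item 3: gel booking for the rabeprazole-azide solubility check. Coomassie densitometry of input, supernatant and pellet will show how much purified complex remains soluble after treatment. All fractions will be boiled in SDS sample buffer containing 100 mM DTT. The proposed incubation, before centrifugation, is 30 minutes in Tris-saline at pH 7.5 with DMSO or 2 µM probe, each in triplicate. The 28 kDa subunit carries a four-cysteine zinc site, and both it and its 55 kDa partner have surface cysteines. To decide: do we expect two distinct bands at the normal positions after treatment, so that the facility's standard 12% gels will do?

Rabeprazole is about 360 Da, so an azide derivative should add roughly 0.4 kDa for each cysteine it modifies. Even four adducts at the zinc site would add only about 1.6 kDa to the small subunit. That might be a visible shift, but it is tiny beside the 27 kDa separating the two proteins.

Crosslinking could change the pattern much more. Activated rabeprazole forms mixed disulfides with cysteines, and these could exchange with nearby thiols to join subunits, giving an 83 kDa species or larger aggregates. Activation is slower at pH 7.5 than in acid, but rabeprazole is comparatively reactive for its class and a zinc site might encourage the reaction, so I would not rely on the pH or the short incubation to prevent it.

What reaches the gel, though, has been boiled in SDS with 100 mM DTT. Against 2 µM probe, that is a reductant excess of about 50,000-fold, and it remains in the tens of thousands after ordinary mixing dilutions. It also dwarfs the protein cysteines at any usual Coomassie loading. With the chains unfolded, both the probe disulfides and any disulfides between subunits should be readily cleaved. Zinc loss could destabilise the complex during incubation, but it would not alter the migration of a denatured chain. It would move protein from supernatant to pellet, which is what the experiment measures.

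That leaves linkages DTT cannot reverse. There is no photolysis or click step to engage the azide, and a trace side reaction is unlikely to divert enough protein to matter by Coomassie. Aggregates held together by hydrophobic contacts or disulfides should dissolve in the same hot sample buffer, and the planned input and DMSO lanes already provide the comparison for position and recovery.

I expect two distinct bands at their normal 28 and 55 kDa positions, with treatment changing, if anything, their distribution between fractions. Both sizes resolve well at that acrylamide percentage, so book the standard 12% gels.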